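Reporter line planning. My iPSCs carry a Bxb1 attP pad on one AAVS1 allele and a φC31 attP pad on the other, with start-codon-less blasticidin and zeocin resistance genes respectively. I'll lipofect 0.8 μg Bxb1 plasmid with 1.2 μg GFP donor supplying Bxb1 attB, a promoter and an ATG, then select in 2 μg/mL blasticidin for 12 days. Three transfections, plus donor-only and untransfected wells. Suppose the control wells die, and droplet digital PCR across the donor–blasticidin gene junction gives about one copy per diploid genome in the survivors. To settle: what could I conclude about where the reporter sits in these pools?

Survival in this design requires the blasticidin resistance gene to acquire a promoter and an in-frame start codon. Recombination between the donor's attB and the Bxb1 attP supplies both, and creates the junction measured by droplet digital PCR. Since there is one such pad per diploid genome, a pool of correctly targeted cells should give about one junction copy.

One possible concern is that Bxb1 might insert the donor at the φC31 pad. The two integrases, however, recognise distinct sequences and are effectively orthogonal, and no φC31 integrase is supplied. Even a rare cross-reaction would place the promoter before the zeocin gene, giving neither blasticidin resistance nor the measured junction. To affect these pools, it would have to occur frequently in cells that were also correctly targeted, which is implausible.

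Random integration is the other consideration. A donor inserted elsewhere cannot activate the resistance gene in the pad, and the death of the donor-only wells shows that integrase-independent rescue is negligible. A correctly targeted cell could still carry an additional random copy, which the junction assay would miss. Stable random integration of lipofected circular plasmid is uncommon, though, and confers no advantage under this selection, so it should involve at most a small minority of cells. Unintegrated donor lacks the junction and will be largely diluted out after 12 days.

The supported conclusion is that, in most or essentially all surviving cells, the reporter donor has integrated by Bxb1 recombination at the intended pad on one AAVS1 allele. The φC31 pad on the other allele is expected to remain free. A GFP copy-number assay would be needed only for the further claim that there are no additional copies elsewhere.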